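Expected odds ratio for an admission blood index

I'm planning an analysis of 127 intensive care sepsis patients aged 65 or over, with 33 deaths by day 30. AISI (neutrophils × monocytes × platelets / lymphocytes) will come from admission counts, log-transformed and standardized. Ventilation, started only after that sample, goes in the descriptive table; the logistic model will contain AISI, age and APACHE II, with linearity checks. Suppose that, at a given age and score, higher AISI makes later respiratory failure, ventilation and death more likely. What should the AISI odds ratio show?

Logistic regression here compares the odds of 30-day death between patients of the same age and APACHE II score who differ by one standard deviation in log AISI. The coefficient collects every route from admission AISI to death that is not held fixed by those covariates.

Ventilation is strongly tied to mortality, so could omitting it inflate the association? To be a confounder, it would have to influence the admission counts or stand in for an earlier cause of them. It starts after the blood is drawn, and under your supposition it lies downstream, on the path through respiratory failure to death. Adjusting for it would remove part of the association you want to measure, so it belongs in the descriptive table.

The odds ratio should therefore be above 1, representing the overall association with death at a given age and score, including the part that runs through respiratory failure and ventilation. Your 33 deaths reasonably support three predictors. The 95% interval will extend by a factor of roughly 1.6 either way, so a modest true effect could still have an interval that includes 1.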